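A hasty reader of the Gene Ontology, a hierarchy of gene functions, would assume that everything beneath a term marked "not in plants" can be deleted from a plant analysis. But some broad terms were defined around animals, and their subdivisions include real root biology.

Similarly, electrophysiologists often accept a proton current only if it is sizeable and reverses direction at the predicted voltage. In tiny immune cells from tumours, currents are small and electrical leak shifts the apparent reversal, so valid recordings would probably fail. Both filters mistake a familiar feature for a necessary one.

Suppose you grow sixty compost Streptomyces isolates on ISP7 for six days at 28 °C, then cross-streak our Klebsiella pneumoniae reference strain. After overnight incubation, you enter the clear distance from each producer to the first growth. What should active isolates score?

This entry also depends on a familiar feature, so positives lacking it will vanish. Here that feature is clearing that touches the producer, the counterpart of the approved parent term or textbook reversal. Some active isolates may score zero, because Klebsiella on ISP7 can grow next to a producer while being inhibited farther away. Nobody knows why, or how commonly. Lowering the pass mark cannot rescue a zero, so change what you read:

1. Swab a 0.5 McFarland suspension evenly in long streaks, about 2 cm apart, marking both ends.
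2. Streak producer-free ISP7 of the same age identically, and require even growth throughout.
3. Compare entire streaks, recording the limits of normal, impaired and absent growth.
4. Keep isolates showing distant inhibition, and repeat with fresh inoculum.
5. Enter "inactive under these conditions" only for a full-length match to the control, never for a 0 mm gap alone.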